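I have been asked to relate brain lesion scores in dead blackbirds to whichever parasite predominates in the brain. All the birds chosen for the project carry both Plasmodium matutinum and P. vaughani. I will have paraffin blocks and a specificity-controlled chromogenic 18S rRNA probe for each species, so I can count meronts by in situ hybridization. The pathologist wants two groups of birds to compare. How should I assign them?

The lesion comparison rests on my group labels, and picking the larger count could put a bird in the wrong group. In co-infected blackbirds, these probes can together label fewer meronts than a genus probe, despite clean controls. The remainder might be enough to reverse the ranking.

So I need an independent total for every brain. I will hybridize four consecutive sections in one run, ordered genus, matutinum, vaughani, genus, and count several matching regions. That gives me species counts A and B and a genus mean G.

With plentiful meronts and A + B close to G, I can use A/(A + B). If the sum is consistently low, beyond the scatter between genus sections, I will record 1 − (A + B)/G as unassigned and put the matutinum share between A/G and 1 − B/G. This is a first approach, unproven in tissue, and it assumes specific species probes and essentially complete genus detection. An excess sends me back to check cross-hybridization and genus staining.

Birds with a shortfall will join a group only when that species' lower bound clearly exceeds half. Otherwise, like birds with sparse counts, they go down as unclassified.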